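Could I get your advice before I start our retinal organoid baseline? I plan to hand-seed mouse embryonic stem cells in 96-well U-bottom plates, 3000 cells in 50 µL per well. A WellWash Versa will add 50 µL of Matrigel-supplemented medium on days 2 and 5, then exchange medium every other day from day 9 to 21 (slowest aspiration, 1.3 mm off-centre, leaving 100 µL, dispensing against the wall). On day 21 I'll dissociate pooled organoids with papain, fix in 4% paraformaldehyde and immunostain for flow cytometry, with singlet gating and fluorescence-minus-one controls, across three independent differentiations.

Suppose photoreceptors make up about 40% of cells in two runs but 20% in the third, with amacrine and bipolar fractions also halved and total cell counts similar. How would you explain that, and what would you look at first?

These organoids make their big decision early. During roughly the first week, and with help from Matrigel, part of each aggregate becomes retinal neuroepithelium while the rest becomes other tissue, often forebrain-like. Photoreceptors, amacrine cells and bipolar cells all come from that same retinal progenitor pool. Since you dissociate whole organoids, each percentage depends on how much of the aggregate became retina.

Could repeated washer cycles have damaged the retinal tissue? They would have to strip or suppress about half of it in just one run. Slow, off-centre aspiration that leaves 100 µL keeps a settled organoid submerged and away from the strongest flow, and dispensing against the wall is gentle. All three runs get the same programme, and losing that much tissue should lower the cell count. I'd leave those settings alone.

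With all three types halved together, their ratios are unchanged, which argues against a switch between retinal fates. A simple developmental delay also fits poorly, because it should affect late-born bipolar cells much more than early-born amacrine cells. So the most likely explanation is that the third run specified about half as much retina, with non-retinal cells making up the difference. That is a familiar kind of variation between differentiations, usually arising from the starting cells or the Matrigel.

I'd look first at brightfield images from days 7 to 9, so take those for every plate. Score how many aggregates have bright, thick, optic vesicle-like epithelium and how much of each it occupies. I'd expect the poor run to be behind already, and staining a few saved organoids for Rax or Vsx2 would confirm it. Then compare that run's stem cell passage number, colony appearance at seeding, and Matrigel lot and cold handling with those of the other two.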